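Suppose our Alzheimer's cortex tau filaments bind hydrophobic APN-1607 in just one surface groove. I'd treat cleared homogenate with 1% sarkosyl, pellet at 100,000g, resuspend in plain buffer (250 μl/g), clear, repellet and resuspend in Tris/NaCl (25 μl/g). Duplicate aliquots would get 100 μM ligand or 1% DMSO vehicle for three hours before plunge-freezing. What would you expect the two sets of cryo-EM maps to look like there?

The comparison depends on the groove being available in both aliquots, so the first concern is residual sarkosyl. Its hydrocarbon tail could lodge in the same groove, adding density to the control and competing with APN-1607. The starting 1% is about 34 mM, but two detergent-free resuspensions follow. If each carries over roughly a tenth of its volume, about 0.3 mM remains, perhaps somewhat more with pellet-associated detergent. That is far below the critical micelle concentration of roughly 15 mM, so micelles should not sequester the ligand.

The remaining monomer could still outnumber the ligand, but competition depends on concentration relative to affinity. APN-1607 is a PET ligand with nanomolar-range affinity, supplied at 100 μM. Even if limited solubility and nonspecific binding left only a few micromolar free, sarkosyl would need roughly micromolar affinity or better to displace much of it. That is unlikely for a flexible, single-chain detergent in a shallow groove, and weak, disordered binding would contribute little density.

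A second consideration is helical averaging. The ligand is long enough to span several tau rungs, spaced about 4.7 Å apart. If it lies along the filament axis, molecules in different registers will be averaged together. This could readily obscure its atomic pose, but should not hide a well-occupied site.

Both sets of maps should therefore show the same Alzheimer's tau fold, with the groove essentially empty in the vehicle maps and containing extra density in the treated maps. That density will probably resemble a rod or streak along the filament, repeated on each protofilament where the groove is accessible. The usual unassigned densities beside surface lysines should appear in both sets and cancel. At matched resolution and scaling, the treated-minus-vehicle map should show a localised positive feature at the groove, and the preparation can stand as planned.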